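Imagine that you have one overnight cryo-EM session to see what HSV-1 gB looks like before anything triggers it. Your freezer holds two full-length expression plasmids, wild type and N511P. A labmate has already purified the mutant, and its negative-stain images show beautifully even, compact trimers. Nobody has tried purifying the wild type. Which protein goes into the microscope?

Choose the wild type. Those handsome mutant particles are stuck partway open, in the primed state. Proline discourages a straight central helix, and gB needs that helix straight to stay closed as well as to finish fusion. Leave the protein full length, solubilize it gently with DDM/CHS at pH 8, and expect around four trimers in five to be closed. If you need them all alike, add only the S392C/A527C disulfide, which fits the closed geometry. The evidence is still narrow, so verify unkinked helices and a shut apex by 3D classification.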